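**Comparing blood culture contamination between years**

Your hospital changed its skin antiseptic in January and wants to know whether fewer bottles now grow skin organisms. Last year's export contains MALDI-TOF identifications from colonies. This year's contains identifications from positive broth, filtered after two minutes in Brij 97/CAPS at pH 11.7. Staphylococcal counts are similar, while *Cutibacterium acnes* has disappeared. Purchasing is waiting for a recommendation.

Crediting the antiseptic could mistake a laboratory loss for cleaner skin.

**Likely cause:** This buffer reportedly breaks open *C. acnes*, which then washes through the filter. *Neisseria meningitidis* is often affected too. A thick Gram-positive wall is no assurance of tolerance, and extra formic acid cannot extract material that has gone. Support for this explanation is slight and experience elsewhere is mixed, so confirm it locally.

**Actions:**

1. Recount both years using subculture results, including bottles with no direct identification. This matters most, because it puts the years on the same footing.
2. Tabulate agreement between direct and colony results for each species. A high total can conceal one that always fails.
3. Seed blood-containing bottles with each organism in the audit, plus *Escherichia coli* as a positive control. Confirm that their colonies identify, which excludes a database gap.
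4. Combine 1 mL of positive broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. Pipette twenty times and leave for two minutes at room temperature. Filter, wash three times and spot in duplicate. Apply 0.5 µL of formic acid, dry, and apply 1 µL of matrix.
5. If a species keeps failing, divide a blood-free suspension equally between buffer and saline, filter both and compare spectra. Using microscopy, divide the cells retained after buffer by those retained after saline. A low ratio, with failure only after buffer, calls for different chemistry. Do not extend the exposure.
6. If failures are occasional, look for too little material on the spot. Haemoglobin peaks near 15, 7.5 and 3.7 kDa mean more washing is needed.
7. Keep subculturing every bottle, since mixtures usually give only one direct name. For *C. acnes*, plate untreated broth anaerobically.

Advise purchasing only after the recount.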